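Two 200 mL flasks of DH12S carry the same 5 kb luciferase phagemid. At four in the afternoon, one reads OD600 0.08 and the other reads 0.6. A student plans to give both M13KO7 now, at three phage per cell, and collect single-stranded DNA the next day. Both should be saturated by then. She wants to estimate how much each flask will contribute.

The DNA comes from secreted particles, and in this system their number tracks the cells infected when helper is added. Equal final densities therefore do not imply equal yields.

Write the infected count as I = f × OD600 × 8 × 10⁸ × V, where V is in mL and f is the fraction infected. Random adsorption at three phage per cell gives f = 1 − exp(−3), or about 0.95. Additional helper can barely raise it.

Thus I is about 1.2 × 10¹⁰ for the thin flask and 9 × 10¹⁰ for the dense one. Read this as a several-fold yield difference rather than an exact ratio, because output plateaus near 0.6.

She should let the thin flask reach 0.6 too, giving each about 3 × 10¹¹ pfu at that density. V counts only the volume at infection. Adding medium later cannot increase I and may stop detectable production, so more DNA requires more flasks.

This rule is empirical, and other groups' experience is mixed. She can verify it by comparing gel bands from protease-digested particles of small cultures infected at each density, both diluted and undiluted.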